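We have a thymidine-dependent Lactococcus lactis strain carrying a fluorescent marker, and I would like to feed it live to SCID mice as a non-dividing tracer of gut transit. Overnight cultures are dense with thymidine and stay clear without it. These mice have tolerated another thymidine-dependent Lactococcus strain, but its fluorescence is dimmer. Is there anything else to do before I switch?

Measure how little thymidine restores growth in each strain before switching. Clear unsupplemented cultures cannot exclude division on traces in the gut, which requires no reversion. Wash both strains twice and grow duplicates in zero thymidine and a wide twofold series, on three separate occasions. Compare the concentrations at which growth first exceeds the zero control. If the brighter strain starts far below the tolerated one, assume it can divide in mice and keep the dimmer tracer. No cutoff guarantees safety, so pilot your actual dose in SCID and wild-type mice, following viable counts.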